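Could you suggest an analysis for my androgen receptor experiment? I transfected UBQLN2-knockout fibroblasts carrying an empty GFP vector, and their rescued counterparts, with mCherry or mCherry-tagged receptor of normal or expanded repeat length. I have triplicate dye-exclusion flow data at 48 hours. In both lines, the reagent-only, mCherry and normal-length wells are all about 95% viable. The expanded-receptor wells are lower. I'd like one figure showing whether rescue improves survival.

Normalise to mCherry as usual. That ratio misleads when a line with weak protein quality control is killed by the control construct, shrinking its denominator and masking rescue. Your controls match the reagent-only wells in both of the exact lines being compared, so that is not happening here.

For each line and replicate, divide the viable fraction of red cells expressing each receptor by that for mCherry alone. Plot the replicates and compare knockout with rescue. Keep the normal-length receptor in the figure, since its difference from the expanded form shows repeat-specific toxicity.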